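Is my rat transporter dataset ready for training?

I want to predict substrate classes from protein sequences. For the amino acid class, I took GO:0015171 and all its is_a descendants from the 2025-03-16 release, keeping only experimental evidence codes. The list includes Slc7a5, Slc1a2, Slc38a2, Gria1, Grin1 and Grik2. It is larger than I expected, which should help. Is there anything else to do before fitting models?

Gria1, Grin1 and Grik2 stand out, because they encode subunits of AMPA, NMDA and kainate receptors. These receptors open in response to glutamate and conduct inorganic cations. They reached your list because that release puts their term, GO:0004970, below GO:0015171. Their experimental annotations can be perfectly sound, so tightening the evidence filter will not help.

Fix the term list, since deleting three genes would leave their relatives behind. Print the definition of each descendant that contributes proteins and check that it describes an amino acid crossing a membrane. Follow any that fail back up to the offending link. For this error, use:

allowed = (GO:0015171 and descendants) minus (GO:0004970 and descendants)

Now join your direct, unpropagated annotations to the allowed terms. A protein stays if it has any valid match. Check that your Slc carriers survive and the receptor families disappear, and repeat the review when you change releases.

Don't count on an outlier detector to do this for you. Related receptors can form a cluster of their own, in which none looks unusual.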